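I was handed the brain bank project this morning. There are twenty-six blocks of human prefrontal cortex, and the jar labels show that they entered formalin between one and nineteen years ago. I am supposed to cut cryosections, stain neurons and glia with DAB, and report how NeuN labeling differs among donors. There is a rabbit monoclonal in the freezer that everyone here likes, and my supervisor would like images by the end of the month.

A rushed run could make me report missing neurons where the antibody has simply failed. If that vial is ab177487, I expect good staining at one year and almost none from five onward. Being monoclonal guarantees nothing. I'll try Abcam's mouse ab104224 at 1:5,000, since it can label cortex fixed for twenty years. Findings elsewhere are mixed, so it must prove itself on my one-year and nineteen-year blocks. Even then, I'll model fixation years for each stain, because NeuN, Iba1 and Nissl weaken while GFAP may climb.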